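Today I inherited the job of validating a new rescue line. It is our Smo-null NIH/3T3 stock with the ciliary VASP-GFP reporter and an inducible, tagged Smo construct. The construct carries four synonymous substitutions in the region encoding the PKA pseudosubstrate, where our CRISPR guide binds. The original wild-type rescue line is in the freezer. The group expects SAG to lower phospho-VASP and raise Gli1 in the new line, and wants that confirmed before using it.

Is there any reason to expect the readouts to part ways? That happens with amino acid changes in this region, as when W622A/R632A/R633A suppresses the reporter without inducing Gli1. These substitutions are synonymous, however, so the protein is wild type. The group's prediction is the right one, and an ordinary rescue check will do, with no panel of pseudosubstrate mutants.

1. I will plate the null, original rescue and new rescue lines together, induce SMO and let them ciliate. I will check that the two rescues have similar ciliary SMO levels.

2. Each line will get vehicle or 100 nM SAG for 24 hours. I will collect RNA from one set of wells for Gli1 qPCR.

3. The imaging set will get 100 nM forskolin for 15 minutes before fixation and phospho-VASP staining. I will tune that dose to give a mid-range response, and include H89 to show that the signal depends on PKA.

4. I will make sum projections, segment cilia in the GFP channel and dilate each mask by roughly ten pixels. The added ring supplies the local background.

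5. For each cilium, I will calculate (ciliary phospho-VASP mean − ring phospho-VASP mean) / (ciliary GFP mean − ring GFP mean).

6. I will average the ratios within each biological replicate and compare those averages between lines.

With SAG, both rescues should show a lower ratio and more Gli1 than the null. If the new line matches the original, I will sign it off. If it falls short, I will look first at expression and ciliation.

The reporter has not behaved uniformly in all labs, so the original rescue and the null will also tell me whether it works in my hands. My note to the group will cover ciliary PKA only, at this level of induced SMO.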